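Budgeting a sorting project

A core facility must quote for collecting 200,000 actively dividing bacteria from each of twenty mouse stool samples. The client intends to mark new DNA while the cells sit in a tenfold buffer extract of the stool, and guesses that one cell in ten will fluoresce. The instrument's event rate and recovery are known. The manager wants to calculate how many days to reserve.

Hours of sorting cannot recover cells that never labeled, and dilute stool extract alone gives essentially no EdU signal. First mix the extract 1:1 with reduced brain heart infusion broth, then pilot a three-hour anaerobic incubation with 20 µM EdU at 37°C. Evidence for this mixture is narrow, so check it against pure broth. Measure the positive fraction, subtracting a clicked no-EdU control. Time per sample is then 200,000 ÷ (measured fraction × event rate × recovery). Tell the client that the collected cells represent replication potential in that medium.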